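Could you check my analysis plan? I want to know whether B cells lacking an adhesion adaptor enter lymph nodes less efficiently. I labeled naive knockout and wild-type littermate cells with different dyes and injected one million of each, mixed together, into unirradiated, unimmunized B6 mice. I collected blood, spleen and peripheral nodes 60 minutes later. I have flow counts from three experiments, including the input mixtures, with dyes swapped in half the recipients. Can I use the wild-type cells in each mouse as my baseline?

Yes. A wild-type partner becomes a misleading baseline when both populations compete for something scarce, as antigen-specific B cells do for T cell help over several days. A stronger mutant can then suppress its neighbors, and you need parallel wild-type:wild-type mixes to learn which side changed.

Your cells spent one hour in unimmunized mice, as a small addition to a full lymphocyte pool. They had no time to divide or undergo selection, and they are too few to crowd each other out of the nodes. The usual paired homing analysis is appropriate.

1. Gate live, single B cells and count each labeled population in every tissue and in the input. Check that the dyes separate cleanly from each other and from host cells.

2. Calculate the homing index for each tissue in each mouse. This is the knockout:wild-type ratio in the tissue divided by the same ratio in the input, which corrects for imperfect mixing.

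3. Take the logarithm of each index so that a halving and a doubling carry equal weight. Combine the peripheral nodes into one value per animal, because the mouse is your replicate.

4. Estimate the mean log index and its 95% confidence interval, with experiment as a block. Transform back for reporting. An index of 1 means equal recovery.

5. Compare the two dye arrangements. A real defect should follow the genotype whichever label it carries.

6. Read the nodes alongside blood and spleen. A low node index with a normal or raised blood index supports impaired entry. A low index everywhere suggests cell loss or trapping elsewhere.

If the interval for the nodes lies below 1 and those checks hold, report reduced short-term lymph node homing by the knockout cells. You can do all of this with the mice you have already analyzed.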